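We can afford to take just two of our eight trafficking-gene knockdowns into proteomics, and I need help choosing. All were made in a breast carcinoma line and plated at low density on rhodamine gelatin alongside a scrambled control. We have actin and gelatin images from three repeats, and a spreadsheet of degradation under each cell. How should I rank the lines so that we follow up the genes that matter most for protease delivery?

Before ranking anything, rescore the images with the gelatin between cells as its own measurement. A trafficking gene may strongly affect protease export on vesicles while changing little under the cell. Your spreadsheet could put that gene last, and adding all spots together would blur its effect.

1. Build filled actin masks and assign spots, blind, to inside or outside.
2. Divide outside spots by cell-free area, which is field area minus mask area. Use a coverslip incubated without cells to estimate false spots.
3. Divide inside spots by degrading cells, and record the percentage of cells that degrade.
4. Rank each readout separately against the scrambled control within each repeat. Replate any line whose density or incubation time differed.
5. Track the leading candidates and control overnight on the same gelatin. Slower cells may simply leave fewer footprints, and speeds on fibronectin may not carry over.

Favour reproducible effects that travel does not explain. For a distant hit, first immunoblot serum-free conditioned medium, loaded by cell count. If the protease changes there, include secreted material in the proteomics.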